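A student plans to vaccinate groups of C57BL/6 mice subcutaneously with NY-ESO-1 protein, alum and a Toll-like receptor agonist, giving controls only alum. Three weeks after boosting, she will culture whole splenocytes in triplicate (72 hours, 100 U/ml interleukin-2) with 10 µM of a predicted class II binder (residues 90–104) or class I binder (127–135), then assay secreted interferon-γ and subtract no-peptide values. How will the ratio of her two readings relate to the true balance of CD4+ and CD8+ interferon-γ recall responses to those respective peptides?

Her ratio should roughly reflect the true CD4+ to CD8+ balance for these peptides, measured as interferon-γ output rather than cell numbers.

Whole spleen contains both subsets, so could either peptide stimulate the wrong one? The nine-residue peptide loads directly onto class I and lacks the flanking residues that usually support class II presentation. The fifteen-residue peptide loads readily onto class II. To draw a substantial CD8+ response, it would need to contain a class I epitope, be trimmed efficiently and meet many cells primed against that epitope. Protein in alum generally favours CD4+ priming, even with an agonist, so crossover is unlikely to change which response dominates.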